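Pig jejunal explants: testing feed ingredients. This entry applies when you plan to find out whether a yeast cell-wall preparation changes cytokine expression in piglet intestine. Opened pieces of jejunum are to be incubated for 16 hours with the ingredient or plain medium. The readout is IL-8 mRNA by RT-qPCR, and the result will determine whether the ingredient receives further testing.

1. Pair pieces by piglet and by presence of Peyer's patch tissue. In mouse ileum, villi from patch-bearing pieces react more strongly to poly-γ-glutamic acid.

2. Save the medium, adding gentle cold PBS rinses of tissue and well. This is the priority. Mouse explants given that polymer overnight show IFN-β induction in shed villi while the rest appears inactive. Watch for a similar split with pig IL-8.

3. Start with a 5-minute spin at 500 × g and 4 °C. Inspect microscopically, as the settings may need adjusting to collect the villi.

4. Lyse the sediment promptly and homogenize the explant separately, so neither dilutes the other's signal.

5. Compare sediment RNA quantity and integrity between groups to flag altered shedding or survival.

6. Report 2^−(treated ΔCq − control ΔCq) by fraction and piece type, with ΔCq = Cq(IL-8) − Cq(reference), so like is compared with like.

7. Compare fractions at about 4 hours and at 16 hours before simplifying. Unless the explant shows the response equally well at your harvest time, keep extracting both.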